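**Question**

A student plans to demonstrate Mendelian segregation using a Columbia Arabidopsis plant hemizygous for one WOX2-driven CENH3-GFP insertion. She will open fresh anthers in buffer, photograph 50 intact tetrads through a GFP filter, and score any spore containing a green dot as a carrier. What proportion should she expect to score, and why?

**Model answer**

Half the spores inherit the insertion, but her scoring equates a colour with a construct. Specimens have optical properties of their own, and when these overlap the measurement and change with age, they are mistaken for the thing measured. Bacteria in wood hydrolysate, for instance, can lighten the coloured medium, so that optical density understates their growth.

Here the native contribution raises the score. Arabidopsis meiocytes, tetrads and young microspores can each hold a green autofluorescent dot regardless of genotype. Moreover, WOX2-driven labelling is not yet visible in tetrads. She may therefore score nearly every spore as positive, and wrongly infer homozygosity. Experience differs between laboratories, and if her material lacks the dot she should score almost none. Neither result measures segregation.

She should first photograph successive buds from this plant and a nontransgenic one without changing settings. The native dot should disappear at the mid-uninucleate stage. She should then score late uninucleate spores, recognised by their size, large vacuole and single decondensed nucleus, in which WOX2 signal has appeared. Taking z-stacks through at least 100 in each of three replicates, she should expect about half to show centromeric dots, usually five.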